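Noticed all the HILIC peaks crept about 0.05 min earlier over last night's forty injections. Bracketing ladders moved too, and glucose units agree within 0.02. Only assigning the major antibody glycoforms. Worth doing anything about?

No, carry on with your assignments. A drift of 0.05 min over forty injections is normal for HILIC, and the ladders moved with the samples, so the calibration has done its job. Agreement within 0.02 glucose units is comfortably tight, as G0F, G1F and G2F lie most of a unit apart, and even the two G1F isomers typically differ by about 0.1. Small changes in mobile phase composition, temperature or column equilibration are enough to explain it, and nothing needs rerunning.

Assign by glucose units against the bracketing ladders as usual. If your software integrates using fixed time windows, glance at the first and last samples to make sure the boundaries still fall in the valleys, particularly between the G1F isomers.

I'd only intervene in a future run if you saw one of these changes:

1. The drift becomes several times larger or pushes peaks out of their windows. Make fresh mobile phases, keep the bottles properly capped and check the column temperature.
2. The first few injections move and the rest settle. Equilibrate for longer and add two or three conditioning runs before the first ladder.
3. Glucose units shift by around 0.1, or the G1F pair starts to merge. Try fresh buffer and the manufacturer's column wash, then replace the column if resolution doesn't recover.

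Note last night's G0F retention time, glucose unit value and starting pressure in the column log, as they make a useful record of a healthy run.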